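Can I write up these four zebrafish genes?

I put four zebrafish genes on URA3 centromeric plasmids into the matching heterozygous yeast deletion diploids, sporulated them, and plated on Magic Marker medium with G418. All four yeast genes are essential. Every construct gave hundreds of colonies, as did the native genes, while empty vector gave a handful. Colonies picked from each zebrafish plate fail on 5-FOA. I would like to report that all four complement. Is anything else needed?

Go ahead and report that all four complement by plating. This assay causes trouble when a construct looks like empty vector, because real rescue can go undetected. Such negatives need tetrad dissection before anyone rejects them, but you have none. Each construct gave a clear excess of colonies, and failure on 5-FOA confirms plasmid dependence.

Show both controls and state which assay you used. Experience with plating is mixed across labs, and its false-positive rate is poorly known, so check your own setup by confirming that the excess repeats with an independent transformant.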